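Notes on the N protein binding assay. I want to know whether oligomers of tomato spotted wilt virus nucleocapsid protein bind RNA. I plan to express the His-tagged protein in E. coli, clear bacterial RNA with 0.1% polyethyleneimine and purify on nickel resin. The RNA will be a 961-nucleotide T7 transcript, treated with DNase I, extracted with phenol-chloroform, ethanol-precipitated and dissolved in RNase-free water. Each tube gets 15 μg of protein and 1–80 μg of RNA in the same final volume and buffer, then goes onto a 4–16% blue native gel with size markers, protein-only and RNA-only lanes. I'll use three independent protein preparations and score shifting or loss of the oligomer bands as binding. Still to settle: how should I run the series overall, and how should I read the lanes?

If I imagine wrongly reporting binding despite clean control lanes, I need something that removes bands only when protein and RNA meet. A protease in the RNA would do that, and its effect would grow with dose. But it would have to come from purified transcription reagents, survive phenol-chloroform and ethanol precipitation, and then digest most of 15 μg during a short incubation. I find that very unlikely, and an SDS gel of the finished mixtures would easily confirm that the protein is intact.

Could I wrongly report no binding? Residual polyethyleneimine could sequester the transcript without disturbing the protein-only lane. However, much of it leaves with the nucleic acid pellet and more during the nickel washes. Traces might blunt the lowest dose, but are unlikely to neutralise tens of micrograms.

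I could also overinterpret which species binds. If oligomers exchange subunits, capturing one could drain the others. That would limit claims about preference, although it would still demonstrate binding. As for the range, I have roughly 0.5 nmol of subunits, so 1–80 μg of RNA supplies roughly 6–500 nucleotides per subunit. That runs from around capacity to a large excess, so tight binding could deplete the bands early.

I'll go ahead with 0, 1, 2, 5, 10, 20, 40 and 80 μg, running a complete series for each preparation on one gel and adding lower doses if 1 μg already shifts most of the protein. Every tube, including the controls, gets the same incubation, say 20 minutes on ice. I'll stain for RNA as well as protein and keep the wells in the image. Because the transcript alone is roughly 310 kDa, I expect complexes as a high smear or material near the well. I'll read progressive loss of the oligomer bands, with protein appearing higher up, as RNA binding, and treat the order of disappearance as only suggestive of preference.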